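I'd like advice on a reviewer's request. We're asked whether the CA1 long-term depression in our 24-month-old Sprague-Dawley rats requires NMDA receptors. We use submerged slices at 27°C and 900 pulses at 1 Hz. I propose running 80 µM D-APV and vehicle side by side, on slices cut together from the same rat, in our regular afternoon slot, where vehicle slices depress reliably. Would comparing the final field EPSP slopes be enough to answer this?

Yes, that design will answer it. Time since slicing causes trouble when you compare the amount of long-term depression (LTD) between ages. It is absent at 1–3 hours, reduced in aged rats at 3–5 hours, and similar across ages by 5–7 hours, so an age comparison needs both later windows reported separately.

You are asking only about receptor dependence, and your controls already show LTD at the same time after cutting as your drug slices. In Sprague-Dawley slices, adult or aged, 80 µM D-APV blocks this LTD whenever it appears. Adding a second window would use more old animals without changing the answer.

Assign slices from each rat randomly to drug or vehicle, wash in the D-APV before induction, and keep it present throughout the train. Obtain stable baselines, stimulate the pair together, and compare their normalized slopes over your usual final interval, with the rat as the unit. Keep your afternoon slot, and report depression in vehicle with block in D-APV as showing that this LTD requires NMDA receptors.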